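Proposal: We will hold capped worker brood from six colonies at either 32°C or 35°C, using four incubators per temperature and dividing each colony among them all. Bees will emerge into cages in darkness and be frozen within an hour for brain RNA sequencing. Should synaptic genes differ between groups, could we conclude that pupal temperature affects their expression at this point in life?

Review: One might fear that a quirk of one incubator would pass for a temperature effect, but four per temperature answers that. I also considered the reliance on equal adult age, since equally old animals can have matured by different amounts. Caged workers separate into nurse-like and forager-like states by day 8, and a chance excess of either can imitate a treatment effect in the brain. With bees that old, I would request classification by cuticular hydrocarbons, glands and weights before sequencing.

That divergence needs days of adult life, however, and these bees will have had under an hour. All are collected at the same developmental landmark, before any has become a nurse or a forager. The conclusion would stand for newly emerged workers. Select brains at random and analyse as usual, accounting for colony and incubator.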